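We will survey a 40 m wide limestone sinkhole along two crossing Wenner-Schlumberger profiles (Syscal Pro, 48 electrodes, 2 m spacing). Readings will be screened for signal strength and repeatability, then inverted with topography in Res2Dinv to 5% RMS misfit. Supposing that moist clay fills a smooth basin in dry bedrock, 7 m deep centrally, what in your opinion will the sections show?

The instrument measures voltage for a known current, which reflects resistivity averaged over a volume of ground. Moist clay, at roughly 10–50 Ωm, should contrast strongly with dry limestone at 1,000 Ωm or more. Wet, weathered rock could mimic clay, but the supposed bedrock is dry. Without any fill, the sections would be resistive almost to the surface.

The array could impose some of its own geometry on the image. However, Wenner-Schlumberger responds reasonably to both horizontal and vertical changes, and this basin is broad, gently sloping and twenty electrode spacings wide. Array bias might soften its edges by a spacing or so, far too little to create or conceal it.

Conductive fill also channels current, making its thickness partly interchangeable with its resistivity. The 94 m spread nevertheless investigates to roughly 15–18 m centrally, and short spacings constrain the clay resistivity, so the floor should be detectable. Off-line limestone adds some three-dimensional distortion, but on central profiles the rim lies 20 m away and the floor only 7 m down, so this chiefly affects deeper values.

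Both sections should therefore show a conductive bowl about 40 m wide, thinning towards its margins over resistive bedrock. Its base will appear as a gradient near 7 m, uncertain by roughly 1–2 m, with similar depths where the profiles cross. Smoothing will probably understate the resistivity immediately beneath it, and a robust inversion should sharpen the contact. The bowl can reasonably be read as the true shape of the fill.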